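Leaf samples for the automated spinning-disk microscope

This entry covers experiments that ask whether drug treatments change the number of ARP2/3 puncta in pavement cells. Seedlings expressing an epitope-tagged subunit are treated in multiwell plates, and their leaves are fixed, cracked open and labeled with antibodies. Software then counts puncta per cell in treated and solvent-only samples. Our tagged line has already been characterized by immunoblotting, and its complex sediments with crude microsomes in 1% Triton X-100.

Crosslink every sample with MBS before it meets aldehydes. Otherwise detergent can strip out ARP2/3, and the software will count only the remnant. Resistance to Triton in microsomes does not predict retention in fixed cells. Steps 2 and 3 matter most, and saponin has not been shown to replace them.

1. Make PEM with 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂ at pH 6.9. Dissolve MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester) in dry DMSO and dilute it immediately before use, because it hydrolyzes. Avoid Tris, glycine and thiols, which react with it. Work at room temperature.
2. Incubate leaves for 20 minutes in PEM containing 400 µM MBS and 0.05% Triton. This secures the complex by linking amines to thiols, and the detergent probably helps penetration.
3. Change to PEM containing 200 µM MBS, 0.05% Triton, 2% fresh formaldehyde and 0.5% glutaraldehyde for one hour. Anchoring continues while the cell structure is fixed.
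4. Remove the fixative with two 10-minute washes in PEM containing 0.05% Triton.
5. Blot, freeze between slides in liquid nitrogen, and shatter between cold blocks, since antibodies cannot cross intact walls.
6. Shake gently for one hour in PBS with 0.1% Triton, which the anchored complex now tolerates.
7. Quench leftover aldehydes with two five-minute washes in PBS containing 0.05% Triton and 50 mM glycine.
8. Apply tag and actin antibodies in that buffer overnight at 4°C, then wash and add secondaries. Count only actin-positive cells, because these admitted antibodies.

Support for MBS is limited to one laboratory's qualitative observations. Before committing a plate, compare wells with and without it, including untagged seedlings, at one exposure. Actin without tag suggests extraction, while two blank channels suggest poor access. Check actin preservation under each treatment, and exclude young trichomes, which stain unreliably.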